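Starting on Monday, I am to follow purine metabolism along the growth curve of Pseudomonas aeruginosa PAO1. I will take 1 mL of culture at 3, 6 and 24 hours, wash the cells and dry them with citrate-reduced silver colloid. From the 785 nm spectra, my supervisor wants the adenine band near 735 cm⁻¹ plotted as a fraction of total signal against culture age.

My denominator is the trouble. At 6 hours, pyocyanin dominates the spectrum of PAO1 prepared like this, whereas at 3 and 24 hours it hardly contributes. The adenine fraction could dip in the middle without any loss of adenine. Watching the flask would mislead me, since it is blue-green at 24 hours.

Equal volumes will not do either. A five- to tenfold increase from a few times 10⁸ CFU/mL can change the pattern, so I will bring every sample to OD 0.3 and repeat the exact sampling times on three days.

Each run needs blank colloid, pyocyanin and nucleobase standards, and a control made from 60 µL of the third wash, passed through a 0.22 µm filter and dried with 80 µL of colloid. Pigment in that control sends me back to washing. Pigment only in the cell spots is cell-associated, which does not make it a measure of intracellular content.

I will drop the total-signal ratio, show pyocyanin separately, and call a band adenine-related only where the full pattern supports it.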